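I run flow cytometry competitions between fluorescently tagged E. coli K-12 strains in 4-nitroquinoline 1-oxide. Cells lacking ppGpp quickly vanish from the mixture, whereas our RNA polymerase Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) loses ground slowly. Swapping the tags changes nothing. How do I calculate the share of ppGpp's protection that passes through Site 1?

Most people would divide one fitness cost by the other, but that could greatly understate the share. Your allele mainly removes phosphate contacts and leaves most of the guanine pocket, so it may still bind ppGpp. Build β′ K615A I619A D622A Q623A with ω intact, which removes base recognition, and expect sensitivity approaching that of cells without ppGpp. Titrate purified elongation complexes against radiolabeled ppGpp, with wild type alongside, to verify that binding is lost. Then repeat the competitions with the new strain, including untreated mixtures to correct for growth differences.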